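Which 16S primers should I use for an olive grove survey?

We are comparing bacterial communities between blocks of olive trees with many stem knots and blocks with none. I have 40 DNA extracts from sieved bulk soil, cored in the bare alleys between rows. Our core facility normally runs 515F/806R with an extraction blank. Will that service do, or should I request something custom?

Use the normal service. Custom work matters when an extract is mostly plant DNA, as it would be from the knots themselves, because organelle rRNA genes then crowd out bacteria. There you would try chloroplast-discriminating V5–V7 primers with size selection, sequence a pilot because labs get mixed results, and add host-matched, 3′ C3-spacer blockers to the first PCR if host reads persisted.

Your extracts come from bulk soil, which ordinarily holds little plant DNA. Check the chloroplast and mitochondrial counts when you assign taxonomy, discard those reads, and compare your blocks as usual.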